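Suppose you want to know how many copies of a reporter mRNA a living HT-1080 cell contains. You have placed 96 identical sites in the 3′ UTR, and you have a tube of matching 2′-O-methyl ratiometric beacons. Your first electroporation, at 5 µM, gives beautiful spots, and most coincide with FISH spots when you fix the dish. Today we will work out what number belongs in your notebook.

Those spots are real transcripts, but would they all exist without your probe? This chemistry does not recruit RNase H, and the sites lie beyond the ribosome's path, so people assume it is harmless. It can actually push mRNA and protein up. FISH will happily agree, because it sees the same enlarged population.

So ask two questions. First, how little probe detects the RNA? Try 0.05 through 5 µM, fix after five hours, and run single-molecule FISH on the coding region. Find spots independently in three dimensions, then divide the matches by each channel's total. Expect a plateau around seventy percent, roughly what two FISH colors achieve together.

Second, which doses leave expression alone? Use quantitative RT-PCR and flow cytometry, at your imaging time and at 24 hours, with cells electroporated without probe as the baseline.

Take the lowest plateau dose that passes, and count between half an hour and five hours. Around 0.4-0.8 µM may suffice, whereas 1.6 µM can already inflate expression. The evidence is narrow, and some lines show no rise, so check each one.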